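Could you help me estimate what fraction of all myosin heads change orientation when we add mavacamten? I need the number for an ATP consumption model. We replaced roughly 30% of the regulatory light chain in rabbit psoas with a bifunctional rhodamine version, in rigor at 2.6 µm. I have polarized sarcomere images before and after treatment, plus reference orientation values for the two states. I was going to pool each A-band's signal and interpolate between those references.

First separate label density from orientation in each zone. Rigor exchange favors the non-overlapped P-zone near the filament center, apparently through easier access, so pooling can overcount those heads.

Fit zonal densities ρ to total intensity using your measured point spread function (PSF). Then fit the normalized order parameter: observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Convert each zone's change to a fraction using your references, and average by head number.

Not every lab finds this bias. Rerun with uniform density to see whether it matters, as the difference may be small.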